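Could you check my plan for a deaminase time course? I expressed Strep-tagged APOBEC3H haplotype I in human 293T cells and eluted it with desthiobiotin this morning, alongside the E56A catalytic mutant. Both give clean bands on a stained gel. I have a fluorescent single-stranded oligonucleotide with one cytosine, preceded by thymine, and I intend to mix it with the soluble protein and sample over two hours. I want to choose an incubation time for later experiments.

Go ahead with the soluble protein. The preparation to be wary of is GST-tagged haplotype I from insect cells, which can lose all detectable activity on elution from glutathione resin and should be assayed on freshly washed beads. Yours is Strep-tagged protein from human cells, which can be eluted with desthiobiotin in active form. A solution also suits timed sampling better than a slurry does.

Match the wild-type and E56A amounts using your gel, add oligonucleotide to 100 nM, and incubate at 37°C. Take samples at 0, 15, 30, 60 and 120 minutes, heating each immediately to stop the reaction. Once they have cooled, treat them with uracil DNA glycosylase and then alkali, and run a denaturing gel. Include a reaction without glycosylase and a uracil-containing oligonucleotide to check cleavage. RNA can inhibit this enzyme, so a parallel series with RNase A is useful.

Subtract background and plot product/(product + remaining substrate) against time. Choose an incubation that gives a clear band while the curve is still roughly linear.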